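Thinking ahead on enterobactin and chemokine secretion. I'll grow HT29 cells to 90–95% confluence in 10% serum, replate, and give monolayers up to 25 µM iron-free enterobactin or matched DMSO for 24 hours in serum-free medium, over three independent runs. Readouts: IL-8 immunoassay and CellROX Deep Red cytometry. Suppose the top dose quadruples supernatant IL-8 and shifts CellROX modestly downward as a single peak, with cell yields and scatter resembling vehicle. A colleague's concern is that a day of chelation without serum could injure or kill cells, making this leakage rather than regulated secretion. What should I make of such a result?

For leakage to explain a fourfold rise, the cells would need a substantial store of IL-8, and many would have to rupture. HT29 cells make IL-8 largely on demand and export it promptly, so there is little to spill. Extensive death should also reduce yield, alter scatter or produce a separate dim CellROX population, and none of those appears here. Serum withdrawal is shared with vehicle, and any substantial extra killing from adding chelation would show in those same comparisons.

CellROX is not a viability stain, but a modest shift of one peak fits a population-wide fall in probe oxidation, as expected when a catechol chelator limits redox-active iron. Iron deprivation may well be the stress that switches on IL-8 production, but that is still a regulated response by living cells.

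If the three runs agree, I would conclude that 25 µM enterobactin stimulates about fourfold greater IL-8 secretion from largely intact cells while modestly lowering their oxidant signal.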